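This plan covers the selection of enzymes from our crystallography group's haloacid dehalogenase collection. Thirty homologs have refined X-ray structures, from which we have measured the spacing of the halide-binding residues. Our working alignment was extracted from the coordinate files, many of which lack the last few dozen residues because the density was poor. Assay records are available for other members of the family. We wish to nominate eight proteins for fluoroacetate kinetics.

The residues missing from the density belong to the flexible C-terminal tail, which can influence whether an enzyme defluorinates. An alignment taken from coordinates therefore omits useful information. Pocket spacing cannot make up for it: compactness does not reliably separate the activities in simulation, and we have no grounds to trust a static measurement more. A tree is no substitute, as the activities intermingle across branches.

We will first restore every complete sequence from its gene. Structures will guide a new alignment that includes assayed positives and negatives. After discarding constant columns and one-hot encoding the others, we will train a random forest of 1,000 trees, tuned by cross-validation. Tail disorder itself will not be scored, since flexibility is not a validated predictor.

Support for the classifier is preliminary, so we will compare it with nearest-homolog assignment on withheld clusters, keeping mutants beside their parents. Should both perform poorly, diversity will govern selection. Otherwise, six dissimilar high-ranking proteins and two lower-ranking ones will be purified, with fluoride release verified by ion chromatography before kinetics begin.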